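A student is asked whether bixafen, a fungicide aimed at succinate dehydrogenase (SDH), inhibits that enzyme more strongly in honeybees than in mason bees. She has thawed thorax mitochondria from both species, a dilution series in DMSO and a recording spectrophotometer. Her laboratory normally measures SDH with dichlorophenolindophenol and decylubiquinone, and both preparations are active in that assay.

Question 1. Which assay should she use, and why?

She should measure succinate:cytochrome c reductase without adding quinone. Decylubiquinone competes with bixafen. For simple competition, IC50 = Ki × (1 + [Q]/Km), so extra quinone, Q, raises the IC50 unequally if the bees' Km values differ.

Question 2. How does she obtain comparable curves?

She first dilutes both preparations to the same uninhibited SDH activity, since IC50 varies with activity. In phosphate buffer containing cyanide and rotenone but no antimycin, she preincubates with 10 mM succinate, then bixafen at fixed DMSO. She adds 50 µM oxidized cytochrome c, follows absorbance at 550 nm, subtracts the malonate-resistant rate and fits fractional activity against concentration.

Question 3. How can she tell whether SDH is responsible?

She titrates each species again using 20 mM glycerol-3-phosphate, which needs endogenous quinone and complex III but not SDH. A far higher IC50 implicates SDH. If this route is inhibited, she assays its dehydrogenase and complex III separately. If the IC50s are close, she reports that both complexes may contribute.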